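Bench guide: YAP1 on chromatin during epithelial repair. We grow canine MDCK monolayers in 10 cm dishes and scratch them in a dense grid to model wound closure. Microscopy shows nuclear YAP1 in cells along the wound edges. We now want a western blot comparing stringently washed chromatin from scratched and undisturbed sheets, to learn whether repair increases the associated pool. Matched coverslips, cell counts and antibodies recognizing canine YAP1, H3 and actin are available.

YAP1 is held on DNA indirectly and can wash off during extraction while histones remain. Ordinary fractionation, checked by imaging, serves for nuclear localization, but stringent washing calls for crosslinking first. Keep reducing agents out until step 7, because they cleave the crosslinker.

1. Rinse away the medium, whose amines consume the reagent. Add 6 mL PBS with 1 mM dithiobis(succinimidyl propionate), or DSP, freshly diluted from DMSO. Leave for 30 minutes at room temperature. This step matters most, as it secures complexes while cells are intact.
2. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes. Rinse three times with PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase. This dissolves most background protein.
4. Collect the pellet at 15,000 × g for 10 minutes at 4°C.
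5. Rinse five times with 400 µL PBS, because residual guanidine precipitates SDS. Resuspend in PBS and spin at 10,000 × g for 2 minutes.
6. For better evidence of binding than insolubility alone, briefly sonicate the pellet in 100 µL guanidine-free lysis buffer. Digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, titrating the enzyme by DNA release on a gel. Spin at 20,000 × g for 30 minutes and keep both fractions. Expect roughly half the YAP1 to be released. The rest is unexplained.
7. Sonicate samples briefly in LDS buffer with DTT and heat at 70°C for 10 minutes to undo the links.
8. Blot equal cell equivalents and confirm actin depletion. Check H3 in the matching pellets, since it stays there and cannot directly normalize the supernatant.

This procedure rests mainly on qualitative blots of human cells, and findings differ between laboratories. Validate it in MDCK cells by omitting DSP from one dish and comparing the trend with your coverslips.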